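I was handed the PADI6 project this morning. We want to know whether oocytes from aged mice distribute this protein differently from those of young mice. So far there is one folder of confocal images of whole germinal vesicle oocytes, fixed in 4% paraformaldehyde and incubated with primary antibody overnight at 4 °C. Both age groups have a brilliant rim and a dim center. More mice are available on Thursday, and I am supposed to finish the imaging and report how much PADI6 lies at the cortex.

Above all, I need to stain on the day I fix, with just one hour of primary at room temperature. PADI6 is a cytoplasmic lattice protein, and after paraformaldehyde an overnight incubation can give it a false rim. The existing folder therefore cannot answer the age question.

My instinct would be to help the antibody inward with more time or detergent. But time is what produces the rim, even during a night in plain buffer, and extra Triton does not remove it. Incompletely fixed protein probably moves, though that is unproven.

On Thursday I will treat both ages alike:

1. I will fix fresh oocytes in 4% paraformaldehyde for 30 minutes, wash, and permeabilize for 30 minutes in 0.5% Triton X-100.
2. I will give three five-minute washes in PBS with 1% BSA and 0.5% normal serum.
3. I will go straight into primary and then secondary, each for an hour at room temperature and each followed by washing, and mount.
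4. On unsaturated equatorial images, I will draw profiles and divide mean cortical by mean interior intensity, leaving out the nucleus. Young controls should come out near one.

If I run late, the cells can spend the night in buffer at 4 °C once the primary is finished. If a long primary ever became unavoidable, I would fix in 10% neutral buffered formalin and expect only partial recovery of the interior.

Any remaining rim needs confirming in paraffin sections or cryosections, where antibody meets the interior directly. Good tubulin staining would not reassure me, since tubulin is much less affected.

The evidence is thin, labs report mixed results, and an hour may not be optimal. I will therefore hold some oocytes overnight before staining. If their ratio exceeds that of their promptly stained siblings, we have the artifact here.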